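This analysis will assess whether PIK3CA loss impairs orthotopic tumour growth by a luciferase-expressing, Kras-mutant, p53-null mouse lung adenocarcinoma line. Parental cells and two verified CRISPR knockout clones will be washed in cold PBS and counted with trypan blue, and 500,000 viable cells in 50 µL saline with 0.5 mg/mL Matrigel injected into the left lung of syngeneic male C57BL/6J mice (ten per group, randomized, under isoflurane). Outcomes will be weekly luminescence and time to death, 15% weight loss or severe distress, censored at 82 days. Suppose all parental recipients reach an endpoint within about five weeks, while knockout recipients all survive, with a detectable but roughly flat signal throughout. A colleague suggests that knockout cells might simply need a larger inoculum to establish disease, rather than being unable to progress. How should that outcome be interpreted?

If I imagine wrongly crediting PIK3CA for this result, the step I would suspect is making the clones. Genotyping and viability counts cannot reveal a poorly tumorigenic subclone, or immunity against retained Cas9 or a selection marker that the parental cells lack. Either would have to turn a cancer lethal within five weeks into one that stays static for nearly twelve. Two clones behaving alike makes a clonal accident unlikely. A shared foreign antigen is harder to exclude, but I don't know that one is retained, and rejection would more typically produce a falling signal than a steady one. Luciferase itself is common to all groups.

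Then I consider the inoculum. Too few cells to establish should give a disappearing signal, or a mixture of failed takes and late tumours. Yet firefly luminescence requires living cells with ATP, so these cells have persisted for 82 days. If they had merely seeded poorly and then grown normally, even a hundredfold deficit would cost only about seven doublings, or roughly three to four weeks at an assumed doubling time of three to four days. I would have seen the signal climbing well before censoring.

I would interpret this as knockout cells engrafting but failing to expand, supporting a requirement for PIK3CA in progressive growth in this model. A larger dose remains untested, but would most likely give a higher plateau. The flat signal cannot distinguish arrest from division balanced by death, including immune killing. Restoring PIK3CA would confirm the attribution more usefully than injecting more cells.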